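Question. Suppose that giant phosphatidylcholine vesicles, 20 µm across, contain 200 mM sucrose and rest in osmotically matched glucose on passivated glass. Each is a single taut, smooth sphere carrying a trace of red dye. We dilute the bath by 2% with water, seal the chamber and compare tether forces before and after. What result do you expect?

Model answer. Evaporation could cancel so small a dilution, but the chamber is sealed.

The experiment uses added volume to pull on a boundary, which can fail when the boundary has slack to give. Neutrophil-like cells can swell almost twofold without a detectable change in tether force, probably because their folds release area. Findings vary between labs, so in such cells a rise has to be checked.

That buffering requires stored membrane, and a taut, smooth sphere has no folds to open. Water entry will increase the volume by nearly 2%, demanding about 1.3% more area, which must come mostly from stretching the bilayer.

Here the usual expectation holds, and tether force should rise clearly. Run the comparison as planned, and square the after-to-before force ratio to obtain the tension ratio at constant bending rigidity.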